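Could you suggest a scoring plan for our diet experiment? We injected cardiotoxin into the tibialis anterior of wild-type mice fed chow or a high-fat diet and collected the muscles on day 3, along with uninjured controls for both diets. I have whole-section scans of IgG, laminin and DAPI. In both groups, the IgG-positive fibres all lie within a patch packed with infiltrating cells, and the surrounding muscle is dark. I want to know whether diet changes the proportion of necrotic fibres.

Conventional counting will do this job. IgG can overstate death when fibres with weakened membranes admit it and survive, as appears possible in injured muscle with reduced autophagy. The sign is positive fibres of normal size and shape, with peripheral nuclei, lying beyond the infiltrate. Your positive fibres are confined to the infiltrated lesion on both diets, so you can score them as necrotic.

1. Code the scans so that the scorer cannot tell the diets apart.
2. Set the IgG threshold for each diet from its own uninjured muscles.
3. Outline fibres with laminin across the entire section, and measure IgG inside each outline.
4. For each mouse, calculate percentage necrotic as 100 × IgG-positive fibres / all fibres.
5. Measure the lesion's area and the number of necrotic fibres per square millimetre within it.

Compare the diets with the mouse as the unit of analysis. When you write up, remember that a higher count on day 3 could reflect either more death or slower removal of dead fibres.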